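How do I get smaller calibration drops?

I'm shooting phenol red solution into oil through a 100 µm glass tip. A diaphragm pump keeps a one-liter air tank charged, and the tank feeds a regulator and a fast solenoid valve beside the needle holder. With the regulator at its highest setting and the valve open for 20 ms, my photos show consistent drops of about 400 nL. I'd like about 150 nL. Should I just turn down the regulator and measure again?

Lowering the pressure is the standard move, and its weak spot is injectors that start the pump motor for every shot. There, a weak drive probably takes too long to overcome the meniscus, so reliable firing needs longer pulses and the minimum drop grows. Those rigs do best at maximum pressure with very brief pulses.

Your tank is already charged when the valve opens. Motor spin-up plays no part in the shot, so go ahead and turn down the regulator.

Hold 20 ms and reduce the pressure in steps. Photograph several drops beside a scale at each step and use V = πd³/6. Your 150 nL target corresponds to a diameter of about 660 µm. Stay comfortably above the pressure at which liquid stops emerging, because the capillary threshold still applies. Once you are close, fine-tune the valve time, fitting volume against duration with an intercept. Finish by checking a fresh batch of drops, and calibrate again whenever you change the needle or the liquid.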